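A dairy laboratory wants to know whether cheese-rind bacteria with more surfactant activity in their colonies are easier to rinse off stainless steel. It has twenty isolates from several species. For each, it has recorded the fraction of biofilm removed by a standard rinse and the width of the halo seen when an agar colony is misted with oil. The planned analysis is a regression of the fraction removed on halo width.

Halo width reflects both a surfactant's activity and its mobility. When chemistry varies, equal activities can therefore give unequal halos, distorting the regression by an unknown amount that replication cannot reduce. It follows that the predictor should be measured without travel across agar.

Vortex an unsprayed colony of each isolate for 10 seconds in 500 µL of sterile water. Measure a 20 µL drop's diameter after one minute on Parafilm. One reasonable scale is (sample − water) / (SDS − water), using 1% SDS. Regress removal on this value, analyze halos separately as reach, and compare the conclusions.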